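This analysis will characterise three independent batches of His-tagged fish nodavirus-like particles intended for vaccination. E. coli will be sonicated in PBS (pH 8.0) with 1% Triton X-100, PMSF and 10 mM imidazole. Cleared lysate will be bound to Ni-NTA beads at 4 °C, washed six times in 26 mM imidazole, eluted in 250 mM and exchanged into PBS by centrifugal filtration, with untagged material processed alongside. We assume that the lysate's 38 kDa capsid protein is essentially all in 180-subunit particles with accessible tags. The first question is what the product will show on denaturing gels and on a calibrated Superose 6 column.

My first question is whether particles that enter the purification intact will leave that way, since a denaturing gel would look the same either way. Nodavirus shells are held together by extensive subunit contacts, helped by calcium and packaged RNA. Nonionic Triton has no envelope to dissolve, there is no EDTA, and cold washes and 250 mM imidazole at this pH are mild. Disassembly would have to affect a sizeable fraction to change the main peak, and I see nothing here likely to do that. Having many tags per particle may tighten binding and reduce recovery, but that costs yield without changing what the eluted particles are.

Next I consider the calibration. The standards are much smaller proteins, whereas 180 copies of 38 kDa make about 6.8 MDa before counting RNA, in a shell roughly 30 to 35 nm across. That exceeds the nominal 5 MDa fractionation range of Superose 6, so an extrapolated mass would be unreliable, and aggregates could overlap the particle peak. Still, monomers and trimers would elute far later, so the error cannot blur the distinction between assembled and dissociated protein.

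The untagged material is a fair control for host proteins that stick to nickel, although it cannot report host RNA carried inside captured particles. That RNA could raise the ultraviolet signal, but should not appreciably move the peak or add a protein band.

I expect all three batches to show a dominant band near 38 kDa on reducing, denaturing gels, with little recovered from the untagged preparation. On Superose 6, the capsid protein should run mainly as one early peak at or shortly after the void volume, well ahead of thyroglobulin, with little in the subunit region. I would report this as purified, assembled material consistent with virus-like particles, using electron microscopy or light scattering if exact size and uniformity are needed.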